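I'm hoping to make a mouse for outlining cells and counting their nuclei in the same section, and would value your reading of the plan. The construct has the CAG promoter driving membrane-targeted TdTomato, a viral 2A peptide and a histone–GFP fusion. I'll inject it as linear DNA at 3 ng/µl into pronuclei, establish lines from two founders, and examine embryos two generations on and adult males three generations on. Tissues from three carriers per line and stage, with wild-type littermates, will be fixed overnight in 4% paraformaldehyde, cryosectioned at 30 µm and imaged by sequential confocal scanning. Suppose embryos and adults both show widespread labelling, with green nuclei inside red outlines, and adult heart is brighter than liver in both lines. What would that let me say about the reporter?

Pronuclear injection usually produces randomly integrated arrays, which can be silenced over generations. Silencing severe enough to undermine this reporter would leave weak or largely patchy labelling, whereas both lines remain widely labelled after two and three generations. Some negative cells remain possible.

Comparing brightness assumes similar optical backgrounds, and adult heart and liver are both autofluorescent after fixation. Wild-type littermates reveal that background, however, and it would not mimic green nuclei inside red outlines. Agreement between founders also argues against an insertion-site effect, and CAG is characteristically strong in muscle.

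Counting nuclei as cells works in small, mononucleate embryonic cells. Adult cardiomyocytes and many hepatocytes are binucleate, and cardiomyocytes are roughly 100 µm long, so a 30 µm section often truncates them. This limits whole-cell counts without reflecting any fault in the reporter.

The result would support a heritable, widely expressed reporter whose two products localise correctly, allowing cells to be outlined and their nuclei counted in the same section in embryos and adult males. Brightness varies by tissue, with heart above liver. Claiming that every cell is labelled would require a DNA counterstain, and nuclei per cell should be scored only in cells wholly contained in the stack.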